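A structural biologist who sees only floppy segments in a protein's magnetic resonance spectrum naturally assumes that it is unfolded. Yet a folded protein can look the same when it clumps, because signals from its rigid core broaden and vanish. Dilution and mild detergent can bring them back.

A microbiologist likewise expects more inhibitor to mean less growth. But plant compounds called flavonols can stop bacteria within a narrow concentration range and allow growth above it, possibly because they aggregate or precipitate. In both examples, plenty of material is present, but little shows itself.

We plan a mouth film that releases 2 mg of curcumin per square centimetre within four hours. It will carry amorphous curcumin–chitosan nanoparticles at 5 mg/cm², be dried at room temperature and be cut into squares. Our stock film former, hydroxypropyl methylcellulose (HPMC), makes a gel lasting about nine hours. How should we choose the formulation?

The design crowds a barely soluble substance into a small wet space, where it may become unavailable. Curcumin takes the place of the protein or flavonol, and release replaces signal or inhibition. A formulation chosen at light loading could therefore fall far short. Dilution is no cure here, since the dose is required.

Heavily loaded HPMC can release fewer milligrams than lightly loaded HPMC, probably because drug precipitates before escaping the gel. Choose the matrix by casting HPMC and hydroxypropyl starch at both 1 and 5 mg/cm², then measuring released mass and disintegration time in simulated saliva. Expect a few percent release from the loaded HPMC, and most of the payload from the faster-disintegrating starch. Make that substitution first, because changing plasticizer or blending in a little alginate does not restore release.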